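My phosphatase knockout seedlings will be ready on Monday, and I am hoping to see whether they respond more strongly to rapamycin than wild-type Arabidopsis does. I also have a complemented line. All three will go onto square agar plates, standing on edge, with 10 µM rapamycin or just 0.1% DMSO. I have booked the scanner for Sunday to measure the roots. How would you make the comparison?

Dot each root tip's position on the plate back on Monday and every 24 hours afterwards. Rapamycin at this dose may stop inhibiting by Tuesday or Wednesday, perhaps by coming out of solution, so Sunday's total could hide a real difference.

Measure between dots on your scan. For every line, divide each day's average treated growth by its own DMSO average that day. Plot these ratios to check for fading, which is not established across media. If they rebound towards 1, compare all three lines over the same days before the rebound, probably Monday to Wednesday.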